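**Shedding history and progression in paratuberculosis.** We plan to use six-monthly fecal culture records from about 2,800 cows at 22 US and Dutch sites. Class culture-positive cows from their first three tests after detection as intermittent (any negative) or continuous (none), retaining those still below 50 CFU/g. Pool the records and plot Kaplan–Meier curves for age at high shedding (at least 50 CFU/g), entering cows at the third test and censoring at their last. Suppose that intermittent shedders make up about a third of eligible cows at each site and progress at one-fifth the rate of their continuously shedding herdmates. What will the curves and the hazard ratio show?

My first question is whether pooling could manufacture the difference. For that, intermittent shedders would have to cluster at sites where progression is slow, and strongly so to give a fivefold effect. Here they make up a third of eligible cows everywhere, and the fivefold difference holds between herdmates. Differing site rates could pull the pooled ratio somewhat toward one, as continuous shedders at fast sites are used up first, but they would not create or reverse it.

Next I wonder about timing. Three six-monthly tests take roughly 12 to 18 months, during which a cow must remain below 50 CFU/g to qualify. Counting that as time at risk would bias the curves, but entry at the third test avoids this, and classification uses no later information. The result simply applies to cows still at low levels at that point.

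Do I run out of cows? If, as a rough guess, a few hundred qualify, the youngest and oldest ages will have thin risk sets, and progression events among intermittent shedders will be few. That widens the interval and makes the ends of the curves unstable, but is unlikely to hide a fivefold difference.

I expect clearly separated curves, with continuous shedders reaching high shedding earlier and more often. The hazard ratio should be about 0.2 for intermittent versus continuous shedders, or about 5 the other way round. When half the continuous group has progressed, roughly 13% of the intermittent group will have. Stratifying by site should give much the same answer.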